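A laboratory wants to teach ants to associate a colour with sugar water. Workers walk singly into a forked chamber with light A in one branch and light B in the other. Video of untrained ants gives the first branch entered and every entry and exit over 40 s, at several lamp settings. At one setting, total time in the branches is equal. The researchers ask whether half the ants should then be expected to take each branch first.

Start with how time accumulates. Of N ants, a fraction pA enters A and stays for a mean of dA seconds before leaving or the trial ending. Ignoring switches between branches, total time in A is tA = N × pA × dA, and likewise for B. Equal time therefore requires

pA × dA = pB × dB.

Counting only ants that choose, pA + pB = 1, which gives

pA = dB/(dA + dB).

First choices are thus even only if stays are equal. If stays in A are twice as long, time balances when A has been dimmed until a third enter it. That is roughly the share to expect for time-matched UV in confined honey bees, despite its reputation for attractiveness. Because the end of the trial cuts long stays short, dA/dB also depends on trial length, and so does the match.

This model is an unproven guide, and which colour holds ants must be measured. The procedure follows from it.

1. Fix the readout and trial length first, since these determine the balance point.
2. Show each light alone and record the fraction of entrants that leave. Unequal fractions warn of unequal stays.
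3. Show both at several intensity ratios. Fit the fraction entering A first and (tA − tB)/(tA + tB) against log ratio. Take 0.5 on the former if scoring first choice, or 0 on the latter if scoring time.
4. Test fresh ants, requiring that readout's confidence interval to lie within a preset margin. Inspect first choices and occupancy per second separately. Curves that part and then cross show longer stays cancelling fewer entries.
5. If the readouts disagree, one ratio is unlikely to satisfy both. Change colours, or use measured control choices and time courses as the baseline.
6. Give controls the same light exposure as trained ants, because exposure alone can shift preference.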